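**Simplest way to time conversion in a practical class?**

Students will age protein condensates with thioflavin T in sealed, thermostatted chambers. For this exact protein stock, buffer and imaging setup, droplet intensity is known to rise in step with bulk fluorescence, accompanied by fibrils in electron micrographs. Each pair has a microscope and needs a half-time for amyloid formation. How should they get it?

**Best answer**

A teaching room's wandering temperature would normally be a worry, but the chambers are thermostatted.

The subtler issue is letting a local signal speak for an entire sample. That fails when the two part company, as they can in condensates that look no brighter while amyloid forms. Because nobody knows why this happens, an untested system needs a bulk half-time and electron microscopy.

Yours already has that support. Intensity follows the bulk curve under the very conditions the class will use, so imaging is a valid timer.

Have them photograph droplets at regular intervals from mixing, using the established settings. They should subtract background, plot mean droplet intensity, and read off when it is halfway from its starting value to its plateau.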